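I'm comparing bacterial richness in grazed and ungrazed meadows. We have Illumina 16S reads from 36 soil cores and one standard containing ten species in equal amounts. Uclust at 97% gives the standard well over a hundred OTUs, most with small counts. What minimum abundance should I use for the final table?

Begin at 0.005% of total reads, and examine what nearby cutoffs remove from the soils. Don't keep raising it until the standard shows ten. Its members are abundant enough to survive filtering that would erase many real soil taxa.

If the standard remains several times too rich, inspect its extra sequences for missed chimeras and contamination, then rerun all libraries through UPARSE, mothur or a denoiser. These usually leave a handful to a dozen or so false OTUs where uclust can leave hundreds, so switching tackles the excess at its source.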